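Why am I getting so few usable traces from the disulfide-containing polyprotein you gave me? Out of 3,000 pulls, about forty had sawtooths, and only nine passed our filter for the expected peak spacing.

Your pickup rate is probably normal, since forty sawtooths in 3,000 pulls is about the 1% expected from nonspecific attachment. Losing 31 of those forty is where I'd look, starting with the filter.

A disulfide shields the residues between its cysteines from force, so a filter based on the full domain length will reject good traces. Allow about 0.36 to 0.4 nm per unshielded residue, minus the folded length. Filter on contour length increments from worm-like chain fits, because raw peak spacing is shorter. Start with a window of 2 nm either side, ignore the surface and detachment peaks, and accept three or more consecutive events, since the tip rarely catches the whole chain.

The next possibility is that the batch is partly reduced, giving both short and full-length steps. Remove any DTT or TCEP. For accessible cysteines, try overnight oxidation at pH 8 with 1 mM oxidized and 0.2 mM reduced glutathione, followed by desalting. Pairs buried in a folded Ig domain can resist even days in peroxide, so for those try 0.3% hydrogen peroxide with 1 mM CuCl₂ as a catalyst, overnight without EDTA, at 4 °C or room temperature if needed. Then free the terminal cysteines for gold attachment with 20 mM TCEP for 30 to 60 minutes on ice, which spares well-buried disulfides, and run size exclusion into buffer with 1 mM EDTA. Test an aliquot first and check its intact mass, since yield varies by domain and side chains can oxidize.

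Otherwise, you may be pulling aggregates or several molecules at once, which size exclusion and lower surface coverage should fix.

The quickest test is to histogram the increments from all forty traces. One narrow population outside your window points to the filter, or to calibration if a reference protein is also off. Two populations separated by the loop length indicate incomplete oxidation. A smear with overlapping force peaks suggests multiple tethers, and a nonreducing gel will show whether disulfide-linked oligomers contribute.

For the next run, spin a fresh aliquot hard for ten minutes, adsorb it at 20 to 100 µg/mL on fresh gold for 15 minutes, and rinse. Try contacts of about 1 nN for one second, pull at 400 nm/s, and move spots regularly.

If the yield stays low, collect 10,000 to 20,000 pulls, which should give 30 to 60 good traces even at your present rate. For a long series, recloning with a HaloTag for covalent anchoring is worth the effort.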